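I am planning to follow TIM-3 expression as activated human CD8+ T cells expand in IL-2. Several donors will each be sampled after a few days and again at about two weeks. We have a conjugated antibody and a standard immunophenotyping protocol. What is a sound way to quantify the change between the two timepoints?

Build two readouts into every harvest, one for surface TIM-3 and one for the whole cell. Standard phenotyping leaves membranes intact, and older effectors can store much of this protein internally. It can therefore show a decline when the total has actually grown.

After viability and CD8 labeling, halve each sample. Incubate both halves with saturating anti-TIM-3 on ice for 30 minutes. Wash, fix for about 15 minutes in 2% paraformaldehyde, rinse, permeabilize and serum-block. One half then gets another 30 minutes with the same conjugate to reveal the total, while the other gets buffer. Wash twice before acquisition.

Use a fixable viability dye and matched fluorescence-minus-one controls. Because permeabilized cells bind more antibody nonspecifically, set the second dose using negative cells such as unstimulated Jurkat cells.

Report two fold changes per donor, dividing late by early background-subtracted medians for each half. The biology rests on few donors in one culture system, and this assay is an adaptation, so verify the total trend on immunoblots of whole-cell lysates.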